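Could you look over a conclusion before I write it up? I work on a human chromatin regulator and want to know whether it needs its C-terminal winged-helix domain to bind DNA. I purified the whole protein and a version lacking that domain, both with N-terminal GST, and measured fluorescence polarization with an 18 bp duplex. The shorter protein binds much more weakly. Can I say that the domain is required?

Both proteins carry GST at the same end, and its effect need not cancel. If it blocks a second DNA contact, the intact protein can still hold on through its winged helix, while the truncation has little left. Cleave and remove the GST, or move it to the other end of both proteins. Then titrate against 20, 40 and 60 bp duplexes, since length can also reverse the outcome. Compare KD(truncated)/KD(full-length) across conditions, trusting untagged results most. Write "required" only if binding disappears throughout, and "contributes" if it merely weakens.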